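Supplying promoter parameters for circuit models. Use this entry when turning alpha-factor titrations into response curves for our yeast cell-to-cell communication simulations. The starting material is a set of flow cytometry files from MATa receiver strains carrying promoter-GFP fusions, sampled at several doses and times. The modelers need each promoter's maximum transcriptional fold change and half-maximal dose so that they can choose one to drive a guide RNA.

Do not fit raw GFP ratios. They multiply promoter regulation by a general, Ste12-dependent gain in protein per cell, which can reach three- to fourfold in sensitized receivers, including far1Δ ones. Because this gain grows with dose, it can distort both parameters.

1. Include locus- and background-matched PGK1 and TDH3 promoter reporters at every dose and time, because no single correction factor fits a whole curve.
2. Keep shmoos when gating, since they are responding cells.
3. Subtract an equally treated nonfluorescent strain to get F, since autofluorescence can change too.
4. Divide linear F by side scatter to account for morphology, then divide by the corresponding zero-dose value. Controls should stay near one, or the normalization is inadequate.
5. Divide each raw fold change by the controls' raw fold change as a cross-check. Propagate both uncertainties, since controls are noisy too.
6. Fit only corrected curves that clearly depart from one, because flat curves have no meaningful midpoint.
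7. Supply raw values too, and verify the chosen promoter by mRNA, because the circuit needs RNA output.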